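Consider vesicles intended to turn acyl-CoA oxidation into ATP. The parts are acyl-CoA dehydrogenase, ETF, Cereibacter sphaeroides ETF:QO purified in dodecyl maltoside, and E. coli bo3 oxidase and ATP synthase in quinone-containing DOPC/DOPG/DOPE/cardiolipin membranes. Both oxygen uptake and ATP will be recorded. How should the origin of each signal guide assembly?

Oxygen uptake requires only that electrons reach the oxidase. ATP additionally requires a proton gradient and a working synthase. The first signal therefore cannot vouch for the second.

ETF:QO added to completed vesicles separates the two: it transfers electrons but, from about 0.5 µM, impairs ATP synthesis. Directly added NDH-2 supports both at 1 µM, so analogy fails too.

ETF:QO incorporated before detergent removal preserves synthesis. Hence, combine ATP synthase, bo3 oxidase and ETF:QO with cholate-treated liposomes, incubate cold, and remove the cholate afterwards.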